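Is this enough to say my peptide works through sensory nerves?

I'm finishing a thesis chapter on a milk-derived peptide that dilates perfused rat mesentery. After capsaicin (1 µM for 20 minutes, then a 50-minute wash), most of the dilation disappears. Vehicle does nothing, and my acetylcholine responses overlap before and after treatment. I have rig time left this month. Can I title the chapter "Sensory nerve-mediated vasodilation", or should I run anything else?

Retest acetylcholine with nitric oxide (NO) as its only remaining route. In companion beds, give 10 µM indomethacin for 15 minutes and leave it in, contract with 70 mM KCl (replacing equimolar sodium), and add 100 nM acetylcholine for one minute. Do this before capsaicin and at your 50-minute mark, with matched vehicle runs.

Capsaicin releases CGRP, which can wipe out most stimulated endothelial NO within an hour. Prostanoids fill the gap, so your responses could overlap regardless. If isolated relaxation drops but SNAP (300 nM, two minutes) still works, report an endothelial deficit.

Now try your peptide on phenylephrine tone with indomethacin, with and without nitro-L-arginine (100 µM, at least 45 minutes). Under both inhibitors at equal tone, take vehicle minus capsaicin percentage relaxation. A remaining gap favours nerves. No gap could mean NO loss, or nerves and NO working in series. Cross-check with 300 nM CGRP(8–37) in beds never given capsaicin.

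This rests on one lab's male rat work, so your own check matters. Meanwhile, write "capsaicin-sensitive" and discuss both mechanisms.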